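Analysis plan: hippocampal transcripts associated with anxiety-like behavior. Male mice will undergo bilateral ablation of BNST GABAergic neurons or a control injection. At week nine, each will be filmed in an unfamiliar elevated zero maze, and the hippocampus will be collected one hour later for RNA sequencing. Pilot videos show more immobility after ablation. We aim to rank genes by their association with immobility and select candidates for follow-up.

Gene ranking will depend on synchronized video-EEG in both groups, beginning several days before testing and continuing through transfer, the maze and the wait for collection. This ablation can cause epilepsy, and novelty may provoke seizures. Because seizures alter both movement and transcription, a simple regression could select seizure-response genes.

We will calculate immobility with and without periods from seizure onset to EEG recovery. Removing those periods cannot undo expression changes, so we will also rank genes without the affected mice, if enough remain. Surviving associations may still reflect chronic epilepsy.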